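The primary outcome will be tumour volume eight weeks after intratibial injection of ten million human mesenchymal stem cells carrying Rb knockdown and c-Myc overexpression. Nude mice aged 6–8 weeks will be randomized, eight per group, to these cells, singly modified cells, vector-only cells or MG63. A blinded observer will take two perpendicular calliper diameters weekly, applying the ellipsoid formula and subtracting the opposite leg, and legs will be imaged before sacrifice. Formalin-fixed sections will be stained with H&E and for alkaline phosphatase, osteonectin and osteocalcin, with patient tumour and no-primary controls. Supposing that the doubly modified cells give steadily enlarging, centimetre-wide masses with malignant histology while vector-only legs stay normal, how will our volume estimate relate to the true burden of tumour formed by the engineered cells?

Callipers measure the outer dimensions of the leg, and subtracting the opposite side removes most of the normal bone, muscle and skin. The remainder is added tissue, including the usual stroma, matrix and any necrosis. Small intramedullary deposits are missed, but a centimetre-wide mass lies mostly outside a mouse tibia and is readily measured.

Could that tissue instead be the mouse's own response to injection? Drilling can provoke callus, but callus is small, remodels within weeks and does not form a steadily enlarging malignant mass. Vector-only legs receive the same injury and cell load and remain normal. A host sarcoma arising repeatedly within eight weeks, specifically beside the doubly modified cells, is very unlikely. Some reactive mouse bone may border the tumour, but it should contribute little at this size.

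We will therefore read the volume as a reasonable approximation of the tumour burden formed by the engineered cells. It will carry ordinary calliper and shape error, but should reliably track growth and distinguish groups with substantially different burdens.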